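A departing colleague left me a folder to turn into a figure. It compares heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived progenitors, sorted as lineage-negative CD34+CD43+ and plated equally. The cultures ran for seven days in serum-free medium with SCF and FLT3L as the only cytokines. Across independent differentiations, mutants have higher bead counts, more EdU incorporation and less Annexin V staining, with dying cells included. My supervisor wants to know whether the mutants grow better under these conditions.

Is there any reason to distrust the plain reading? The trouble with this genotype comes when someone expects it to win in a cocktail containing IL-3. There it can yield fewer cells than wild type, and raised BCL-xL in the remaining cells can be mistaken for better population survival. Reports from other labs are mixed, so anyone moving to such a medium should check the direction with and without IL-3.

These cultures received only SCF and FLT3L, and the question concerns that same medium. Death was also measured directly. The concern does not apply, and I can analyze the folder as it stands.

I will calculate viable cells as viable events × beads added / bead events, then plot the mutant-to-wild-type ratio for each differentiation with an interval around the average. The EdU and death panels will go alongside, since more cycling and less death account for the higher yield. My answer is yes, and the legend will say that these mutant progenitors grow better in SCF plus FLT3L.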